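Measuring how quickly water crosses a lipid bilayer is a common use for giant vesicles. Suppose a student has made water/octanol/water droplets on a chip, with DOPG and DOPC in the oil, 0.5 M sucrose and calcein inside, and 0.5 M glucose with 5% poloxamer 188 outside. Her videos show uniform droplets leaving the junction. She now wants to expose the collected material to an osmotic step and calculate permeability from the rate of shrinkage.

The calculation requires sealed vesicles, which junction videos cannot establish. In glycerol-free solutions, 5% poloxamer can rupture droplets later, as the octanol separates, or dewets. Some laboratories lose nearly everything while others routinely obtain intact vesicles, and the reason is unknown.

The student should therefore add a fluorescent membrane label to a small batch and count the vesicles that retain calcein. Detached oil proves little, since it appears after both success and rupture. If filled vesicles are plentiful, she can keep her recipe. If they are scarce and the background is bright, she should try 0.1% w/v poloxamer outside and 0.02% inside.

Persistent oil caps signal a different problem, stalled separation. In salt-free solutions, the remedies to try are confined flow near 1 mm/s, with droplet diameter about 1.2 times channel height, and more lipid or negative charge, such as 25 mg/mL of 2:1 DOPG:DOPC. Remaining caps may detach at 2,000 × g for one minute. These settings come from one setup, so she should confirm retention again before recording shrinkage.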